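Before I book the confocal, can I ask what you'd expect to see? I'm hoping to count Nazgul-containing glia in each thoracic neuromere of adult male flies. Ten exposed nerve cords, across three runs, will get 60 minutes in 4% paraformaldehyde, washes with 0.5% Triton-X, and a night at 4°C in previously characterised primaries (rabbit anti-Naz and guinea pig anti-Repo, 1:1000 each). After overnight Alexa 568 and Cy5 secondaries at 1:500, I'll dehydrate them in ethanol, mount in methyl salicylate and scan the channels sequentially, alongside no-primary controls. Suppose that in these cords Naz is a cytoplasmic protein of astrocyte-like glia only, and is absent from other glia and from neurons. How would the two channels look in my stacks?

The signal begins with two proteins in different compartments. Repo is a nuclear transcription factor in nearly all glia, while Naz, as supposed, occupies the cytoplasm of astrocyte-like cells. An hour in paraformaldehyde should crosslink both in place before detergent is added, so little should wash out or move.

The antibodies must then reach them. The sheath and dense neuropil slow diffusion, but an exposed fly nerve cord is only roughly 100–200 µm thick, and 0.5% Triton with overnight incubations is normally adequate. Fine central processes may stain more weakly. Losing cells from the count would require failure at the neuropil surface, where the cell bodies sit, which is much less likely.

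Anti-Naz could also bind another protein, and no-primary controls would not reveal this because they test only the secondaries and autofluorescence. To distort the count, however, that binding would have to produce bright cell-shaped staining around other Repo-positive nuclei. With a previously characterised antibody at 1:1000, faint background is more plausible.

Finally, the fluorophores pass through ethanol and methyl salicylate. These would quench fluorescent proteins, but Alexa 568 and Cy5 tolerate them well. Shrinkage alters dimensions without changing cell numbers, and sequential scanning keeps crosstalk small.

The Cy5 channel, assuming it reports Repo, should show many discrete nuclei at the cord surface, within the cortex and around the neuropil. The Alexa 568 channel should show a smaller population of cell bodies at the cortex–neuropil boundary, sending finely branched processes into each neuromere. In single sections, each Naz-positive body should form a rim around a Repo-positive nucleus, with little direct pixel overlap. Many Repo nuclei will lack such a rim, and neuronal cell bodies will be dark in both channels. The count should be of Repo nuclei enclosed by Naz cytoplasm, followed through the stack, since projections can superimpose processes on unrelated nuclei.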